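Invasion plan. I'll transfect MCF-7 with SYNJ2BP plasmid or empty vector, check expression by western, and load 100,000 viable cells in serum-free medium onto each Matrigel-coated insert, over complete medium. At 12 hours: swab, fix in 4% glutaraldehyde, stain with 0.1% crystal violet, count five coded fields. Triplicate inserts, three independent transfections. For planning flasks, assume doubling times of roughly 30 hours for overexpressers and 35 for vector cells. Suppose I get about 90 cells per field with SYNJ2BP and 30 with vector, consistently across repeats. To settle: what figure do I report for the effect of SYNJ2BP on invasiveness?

The overexpressers divide faster, so could extra cells alone raise the count under the membrane? Over 12 hours, a 30-hour doubling time gives about a 1.32-fold increase and a 35-hour doubling time about 1.27-fold. That is an advantage of roughly 4%, and probably less with the cells starting in serum-free medium. It would turn 30 cells per field into about 31, nowhere near 90. Correcting for it would only move the ratio from 3.0 to about 2.9, which is smaller than ordinary variation between inserts, so no correction is needed.

For the analysis, I'll average the five fields for each insert and then the three inserts for each condition. That gives one SYNJ2BP-to-vector ratio per transfection, so n is 3. I'll calculate the mean and confidence interval from the log ratios and show all three pairs of counts.

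I'll report that SYNJ2BP overexpression increased MCF-7 invasion through Matrigel about threefold relative to empty vector, at roughly 90 versus 30 cells per field after 12 hours.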